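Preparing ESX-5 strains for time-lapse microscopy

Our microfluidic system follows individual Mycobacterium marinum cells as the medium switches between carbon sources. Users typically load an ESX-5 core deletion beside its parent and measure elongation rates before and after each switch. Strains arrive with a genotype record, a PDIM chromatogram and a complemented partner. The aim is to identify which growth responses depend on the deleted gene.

Check all three strains for ampicillin hypersensitivity before booking the microscope, even when PDIM is normal. Leaky cells tolerate loss of ESX-5 and are favoured during mutant isolation, and chromatography detects only one cause of leakage.

1. Grow the exact parent, deletion and complemented partner to OD600 1.0. The partner separates gene effects from background effects. Include an MspA-expressing leaky reference if available.
2. Dilute tenfold in 0.5% agar held at 37°C and spread 10 ml per 7H10 plate. Prepare at least three replicates to estimate scatter.
3. Apply a disc holding 200 µg ampicillin and 25 µg clavulanic acid. Both work in the periplasm, so inhibition reports outer membrane passage.
4. Once lawns are confluent, compare zone areas, π × (diameter/2)². Follow up marginal differences with ethidium bromide uptake, because slow growth or altered peptidoglycan can also widen zones.
5. If both derivatives are hypersensitive, confirm restored PE_PGRS secretion in the partner to exclude failed complementation, then record a probable background defect. Assign only complementation-reversible elongation changes to the gene, and restrict them to that background.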